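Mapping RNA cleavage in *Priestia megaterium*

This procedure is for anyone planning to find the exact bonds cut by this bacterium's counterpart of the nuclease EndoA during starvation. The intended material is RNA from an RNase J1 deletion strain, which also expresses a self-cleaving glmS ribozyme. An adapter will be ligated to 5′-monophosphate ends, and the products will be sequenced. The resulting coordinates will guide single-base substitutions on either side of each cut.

In *Bacillus subtilis* lacking RNase J1, EndoA and glmS cuts leave 5′-hydroxyls that ligation misses. Peaks appear two nucleotides downstream instead, sometimes four or more for EndoA. Whether *P. megaterium* does likewise is unsettled, but if so, your substitutions would target the wrong bases.

1. Inspect glmS and expressed candidate recognition sites, since this needs no new library. Call the first nucleotide after the expected cut +1, and compare it with +3 and later positions.
2. Separate peaks from background. Require more than 10 reads per million coding-sequence reads and 7.5 times the 90% winsorized mean (a mean with extremes clipped) of the downstream 50 nucleotides, skipping the nearest two.
3. Leave sites uncorrected where +1 dominates. A later peak needs independent mapping. An absent peak is uninformative, so test expression and cleavage in the next step.
4. Locate cuts by end-enriched RNA sequencing (Rend-seq), fragmenting for 25 seconds and selecting 15–45-nucleotide pieces. This step matters most, because cDNA circularization captures 5′ ends that ligation misses. It cannot establish their chemistry alone, and it can show shifted ends too, so do not count every peak as a cut.
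5. Confirm with the upstream fragment's 3′ end, including T4 polynucleotide kinase dephosphorylation in the Rend-seq preparation. In *B. subtilis*, this end stays at the cut when PNPase, RNase R, RNase PH and YhaM are absent, so use a corresponding exonuclease mutant. That *B. subtilis* strain and RNase J1 mutants both show EndoA cleavage unseen in wild type, so report your genotypes.
6. If Rend-seq is unavailable, first try phosphorylating the RNA before ligation. Verify that this recovers +1 at glmS before relying on it.
7. Compare monophosphate peaks with the independently located cuts, without automatically subtracting two. Design substitutions around the bond where the upstream and downstream ends meet.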